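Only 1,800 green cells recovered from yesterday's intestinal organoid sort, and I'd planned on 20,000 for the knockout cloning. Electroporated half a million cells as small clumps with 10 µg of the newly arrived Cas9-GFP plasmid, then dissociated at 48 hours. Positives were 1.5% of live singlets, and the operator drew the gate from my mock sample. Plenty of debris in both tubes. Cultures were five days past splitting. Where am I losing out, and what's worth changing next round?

Delivery looks like the main loss, followed by survival. Your numbers imply only about 120,000 live singlets, so you'd need roughly 17% positives.

1. Run a small, bright GFP plasmid alongside. If both score poorly, optimise the pulse. If only Cas9-GFP does, verify the new plasmid and its promoter, then try 20 to 40 µg of concentrated, endotoxin-free DNA. Don't expect to match the control, since a brighter GFP can put more cells in the gate even at equal delivery.
2. Replot yesterday's GFP against a neighbouring channel, since Cas9-linked GFP can be dim enough to hide in autofluorescence.
3. Debris in both tubes suggests handling or pulse damage. Use clumps of 10 to 15 cells, minimise digestion, and include 10 µM Y-27632 from the day before through sorting.

If yield stays low, pool several electroporations. Keep yesterday's cells growing, since even 1% outgrowth gives 18 clones to genotype.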